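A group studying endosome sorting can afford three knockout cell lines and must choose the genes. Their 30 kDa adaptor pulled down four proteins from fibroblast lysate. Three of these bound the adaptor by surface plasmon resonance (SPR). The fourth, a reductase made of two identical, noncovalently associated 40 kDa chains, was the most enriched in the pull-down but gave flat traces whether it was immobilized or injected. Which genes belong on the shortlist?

The shortlist depends on what those flat traces exclude. Binding signal is proportional to occupied sites, and only exposed sites can be occupied. Dilute lysate may contain free reductase chains, whereas concentrated pure protein is mostly paired. A site between the chains would therefore yield a strong pull-down and no SPR signal in either orientation.

It follows that the deciding measurement needs single chains. Amine-couple the reductase sparsely, with light activation, so that most dimers have one tether. Release the untethered chains with 10 mM glycine for 30–60 seconds, moving from pH 3 toward pH 2 only as needed, and restore running buffer.

Because response tracks mass, 800 response units (RU) should become 400. Once that happens, inject 0.05–25 µM adaptor. One site per chain predicts a maximum of 400 × 30/40 = 300 RU.

The reductase stays in contention if binding rises with concentration, unrelated analytes do not bind, and the adaptor ignores an unrelated acid-treated protein. Exclude it if the halved surface is negative. Without halving, it remains unresolved. How often monomers explain such discrepancies is unknown, so measure before ordering the knockouts.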